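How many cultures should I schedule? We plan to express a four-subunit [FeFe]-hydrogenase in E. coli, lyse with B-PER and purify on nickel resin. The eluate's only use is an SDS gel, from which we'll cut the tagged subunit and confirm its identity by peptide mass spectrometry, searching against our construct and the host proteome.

Host proteins of similar size often accompany nickel purifications, but your search will tell them apart.

More interesting is that you judge a preparation by the protein recovered, which can conceal lost function. B-PER lysis can, for unknown reasons, leave a multisubunit hydrogenase purifiable yet almost inactive. For rate measurements, you would sonicate under argon in nitrogen-saturated buffer with DTT and FMN.

That loss misleads only when a conclusion rests on catalysis, however. Yours rests on peptides from a chain that you will denature and digest, and a dead enzyme has the same sequence as a working one. Keep B-PER and schedule one culture, or a second if you want independent confirmation. Run the eluate, cut out the band and submit it as usual.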